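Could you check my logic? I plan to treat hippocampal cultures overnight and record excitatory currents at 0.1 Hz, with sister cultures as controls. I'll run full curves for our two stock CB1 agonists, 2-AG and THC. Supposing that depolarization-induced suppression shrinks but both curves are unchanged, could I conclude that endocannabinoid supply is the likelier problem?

You would be clearing a receptor because drugs still work on it, which is risky when a drug needs only a fraction of normal receptor function. That is probably why the high-efficacy agonist WIN55,212-2 can keep its maximum and EC50 while endocannabinoid signaling almost vanishes. Laboratories disagree about this, so anyone relying on WIN should check it.

Your conclusion doesn't rest on such a drug. THC is a partial agonist with little capacity to spare, and 2-AG is the messenger that the synapse itself uses. These are the two to test before calling CB1 intact. Run the curves as planned, compare EC50s and maxima, and, if they match closely, report that the result points toward supply.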